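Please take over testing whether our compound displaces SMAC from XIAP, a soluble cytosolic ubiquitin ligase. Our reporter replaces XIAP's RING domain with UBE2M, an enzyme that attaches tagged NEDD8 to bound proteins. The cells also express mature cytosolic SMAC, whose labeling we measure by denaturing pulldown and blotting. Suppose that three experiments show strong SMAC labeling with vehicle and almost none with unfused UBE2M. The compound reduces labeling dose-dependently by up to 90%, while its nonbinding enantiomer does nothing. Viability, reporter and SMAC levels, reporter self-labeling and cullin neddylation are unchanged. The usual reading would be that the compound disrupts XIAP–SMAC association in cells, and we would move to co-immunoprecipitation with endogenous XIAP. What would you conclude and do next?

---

Less labeling could mean less binding, or it could mean that the compound impairs the labeling itself. Inhibition of NEDD8 activation or UBE2M, or depletion of the tagged NEDD8, should also reduce reporter self-labeling or cullin neddylation, and neither changes. Cell death or loss of either partner would mimic displacement, but viability and both protein levels hold steady. A nonspecific chemical effect should largely be shared by the enantiomer, which does nothing.

Next I would consider how the reporter differs from XIAP. It carries an enzyme that might label SMAC through chance encounters, yet unfused UBE2M gives almost no signal. It also lacks the RING domain, but SMAC is known to bind the BIR2 and BIR3 domains, which remain. Both partners are soluble and cytosolic, and supplying mature SMAC there removes any dependence on mitochondrial release. Some compounds of this kind are known to trigger degradation of the related cIAP proteins, but that should free SMAC and, if anything, increase its labeling.

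Could the compound leave SMAC bound while turning its lysines away from UBE2M? Self-labeling does not strictly exclude that. Still, a dose-dependent loss reaching 90% is more simply explained by displacement, and your proposed co-immunoprecipitation already tests the alternative, since it depends on neither the fusion nor lysine access.

That experiment does introduce a difference of its own. The denaturing pulldown preserves a record made in living cells, whereas native lysis dilutes the compound and can release mitochondrial SMAC. The partners could then reassociate in the tube and hide real displacement, so I would keep each sample's treatment present in its lysis and wash buffers.

I conclude, with good confidence, that the compound disrupts XIAP–SMAC association in cells as measured by this reporter, and I see no need for further reporter controls. I would go straight to co-immunoprecipitation with endogenous XIAP, expecting less SMAC per unit of recovered XIAP with the compound than with vehicle or the enantiomer.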